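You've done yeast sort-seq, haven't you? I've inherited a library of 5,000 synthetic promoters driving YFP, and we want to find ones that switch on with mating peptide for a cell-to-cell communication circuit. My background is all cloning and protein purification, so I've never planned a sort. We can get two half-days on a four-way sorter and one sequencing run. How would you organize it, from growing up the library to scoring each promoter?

I haven't run a sort myself, but I'd sort the library into four YFP bins, with and without peptide, and use the second half-day for an independent replicate.

First, check dose and timing on an analyzer with nonfluorescent, FUS1 and constitutive (PGK1, TDH3) promoter controls. For alpha-factor, use MATa cells and start with about 100 nM for bar1Δ or 5 µM for BAR1.

Grow the library overnight in synthetic medium, maintaining any selection and carrying at least five million cells through each transfer. Split at OD600 0.2, induce half for two to three hours, then chill, sonicate briefly and filter. Treat and measure the controls alongside.

Gate singlets generously to retain shmoos. Space four bins across the log YFP range, identical for both conditions, and collect about two million cells per condition. Record each bin's median fluorescence and share of the population, because scoring needs both.

Regrow the bins, extract DNA and amplify promoters or barcodes with indexed primers and minimal cycles. Pool all 16 samples plus the unsorted library, aiming for 20 million reads or more.

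For each promoter, multiply its fraction of each bin's reads by that bin's population share, then use those weights to average the bins' log medians. Its score is induced minus uninduced. Pheromone can raise YFP per cell a few fold regardless of promoter, so also subtract the constitutive controls' average log fold change.

Retest about 20 reproducible hits individually, favoring low basal expression, since leakiness can trigger your circuit prematurely. Divide background-subtracted YFP by side scatter, a rough size correction: hits should still rise while the constitutive controls stay nearly flat.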